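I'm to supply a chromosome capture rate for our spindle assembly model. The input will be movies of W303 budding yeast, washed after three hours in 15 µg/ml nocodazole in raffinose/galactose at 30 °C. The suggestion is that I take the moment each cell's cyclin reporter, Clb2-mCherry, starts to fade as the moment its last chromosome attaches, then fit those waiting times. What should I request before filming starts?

I need Mad2-GFP in those same cells. This checkpoint protein forms foci at unattached chromosomes, and with our strain and treatment, foci are still present at the start of degradation in over half the cells that lose all their Clb2. Some spots could be mere remnants, but wherever attachment is unfinished, I'd be logging capture too early and inflating the rate.

I'll request drug-free controls and score foci at each Clb2 onset. Cells that still have them won't count as completed captures. I'll report them separately and model checkpoint clearance and cyclin destruction as distinct events.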